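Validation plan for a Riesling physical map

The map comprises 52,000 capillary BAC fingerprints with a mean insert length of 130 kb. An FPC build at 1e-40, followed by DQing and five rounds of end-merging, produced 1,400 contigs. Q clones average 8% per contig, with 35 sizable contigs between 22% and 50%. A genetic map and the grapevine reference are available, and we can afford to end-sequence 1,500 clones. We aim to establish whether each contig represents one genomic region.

Thirty-five contigs remain rich in questionable (Q) clones despite DQing, which makes them our leading suspects for chimerism. The DQer only raises stringency, so false joins with strong band sharing can pass through it. Because these date from the first build, a merge audit would overlook them.

We will inspect contigs in descending order of Q fraction (Q clones/all clones), promoting those that also have marker conflicts. Other marker conflicts and some late merges will follow.

Clones spaced along each contig will be end-sequenced. After repeat masking, a pair counts if it aligns unambiguously, in consistent orientation, within 260 kb. A chimera call requires at least two clones on each of two chromosomes, and distant clusters on one chromosome will also be investigated. Single discordant clones and allelic clones sharing an interval will not justify splitting.

Confirmed chimeras will be rebuilt at 1e-60. We expect most to persist and need manual division at the anchors, followed by a check of each piece.

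Because the threshold has thin and inconsistent support, 35 random low-Q contigs will receive identical testing. Similar confirmation rates will trigger a broader search.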